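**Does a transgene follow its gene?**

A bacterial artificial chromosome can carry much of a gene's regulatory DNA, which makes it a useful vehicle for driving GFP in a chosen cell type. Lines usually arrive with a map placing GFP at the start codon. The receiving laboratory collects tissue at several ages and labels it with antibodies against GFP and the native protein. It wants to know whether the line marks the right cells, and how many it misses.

Agreement between two stains is informative only if they detect different molecules. A construct may retain native codons that its map omits, and even a couple of dozen residues fused to GFP can bind an antibody strongly. Overlap then becomes nearly complete however inaccurate the line is. Nobody knows how common this is, so check each line.

Start with single confocal planes from transgenic and nontransgenic tissue, raising the gain to reveal faint native signal. Be suspicious if a nuclear protein seems to fill the cytoplasm of green cells. Next, amplify and sequence the genomic junction between the 5′ untranslated region and GFP, and compare its translation with the immunogen. Express any fusion in other cells to see whether the antibody stains it.

If it does, abandon the direct comparison. Pair an independent cell-type marker with the native protein in nontransgenic animals and with GFP in age-matched transgenics. Compare the fraction of labeled cells bearing the marker and the fraction of marker-positive cells labeled, including an age when native expression shifts. Matching values support fidelity across the population without proving it for each cell.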